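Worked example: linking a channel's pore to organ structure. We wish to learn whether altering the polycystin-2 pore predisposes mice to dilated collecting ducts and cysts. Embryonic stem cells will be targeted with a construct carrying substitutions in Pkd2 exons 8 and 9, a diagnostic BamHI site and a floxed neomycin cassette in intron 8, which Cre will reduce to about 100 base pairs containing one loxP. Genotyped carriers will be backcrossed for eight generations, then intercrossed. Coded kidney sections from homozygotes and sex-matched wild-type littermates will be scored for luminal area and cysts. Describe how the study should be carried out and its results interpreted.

Let's draw the finished allele and ask what has changed besides the pore. Reduced polycystin-2 can itself cause cysts, so could we have lowered transcription? A retained neomycin cassette might well reduce expression, but we remove it, leaving about 100 base pairs in an intron far from the promoter. Such remnants are usually harmless if kept clear of the splice sites and branch point. We would also need a substantial loss, since mice with only one working Pkd2 copy generally have mild kidney changes. That makes reduced transcription an unlikely explanation.

Next we consider whether the substitutions might disturb splicing or protein delivery. With the splice signals preserved and the trafficking regions untouched, we have no particular reason to expect a major defect. Sequencing kidney cDNA across exons 7 to 10, running an immunoblot and staining cilia will cover this as part of characterizing the line.

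Now we build the study. We confirm targeting with the BamHI site and an external probe, sequence the substitutions, verify excision and breed out Cre. Eight backcrosses to one defined strain remove over 99% of unlinked donor genome on average. We then intercross heterozygotes, record genotype ratios and collect littermates at set ages, including older adults because cysts may appear late. We perfuse identically, cut matched sections and identify collecting ducts with aquaporin-2. We measure near-circular lumens separately in cortex and papilla, count cysts against a preset size threshold and nest profiles within mice.

If homozygotes have larger lumens or more cysts, we conclude that altering the pore predisposes to those changes on that background. Wider ducts without cysts support dilation alone, while no difference means no detectable effect of these substitutions at the ages examined. The design is sound for that question, although identifying which channel property is responsible would take electrophysiology.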